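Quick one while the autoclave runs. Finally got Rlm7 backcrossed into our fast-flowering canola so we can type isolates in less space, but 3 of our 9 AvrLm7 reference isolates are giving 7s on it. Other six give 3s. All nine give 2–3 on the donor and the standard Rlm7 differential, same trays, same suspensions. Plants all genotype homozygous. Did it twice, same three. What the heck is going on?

My best bet is that Rlm7 gives weaker resistance in your fast-flowering background. Host background can weaken a cotyledon response enough that some avirulent isolates look virulent while others still score 3, so the six that pass don't validate the line. Your repeat and shared trays make inoculation trouble unlikely.

The possibilities, in order, are these:

1. Rlm7 is present but weaker in the new background. This fits all nine being avirulent on both controls, though it needs confirming for Rlm7. You would need another background for reliable typing, since scoring earlier won't reliably fix it.

2. Your line carries a different gene, which recognises only the six. Rlm4 is the obvious candidate, because it is allelic to Rlm7 and a linked marker may not distinguish them. If the six are AvrLm4 and the three are virulent on Rlm4, move this to first place. Check the recurrent parent as the source, then reselect from earlier backcross seed with an allele-specific assay.

3. The three are virulent on Rlm7, masked by a second gene in both controls that you lost in backcrossing. Compare the full Avr profiles of all nine with the genes reported in both controls, looking for an avirulence the three share. If so, your line is fine and the isolates need reclassifying.

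Check the isolate records today, then put all nine, plus a known Rlm7-virulent isolate, on the recurrent parent, your line, the donor, Topas or Westar, an Rlm4 line and Topas-Rlm7 if you can get it. Use 8–12 seedlings each and score at 10 and 14 days, repeating unless the susceptible control exceeds about 8 by day 14. Early restriction followed by collapse, or mixed resistant and susceptible lesions, suggests weak resistance.

If the three attack Topas-Rlm7 as fully as the susceptible control, it's the isolates. If the recurrent parent shows the same six and three split, your line's resistance probably came from that parent. If Topas-Rlm7 resists all nine and the parent resists nothing, sequence your line's allele. An intact Rlm7 points to background.

Sequencing AvrLm4-7 from the three is a useful cross-check. Keep typing on the standard differential meanwhile, and don't reclassify the three from these 7s. Treat any unknown isolate scoring high on your line as undetermined until retested on the standard.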